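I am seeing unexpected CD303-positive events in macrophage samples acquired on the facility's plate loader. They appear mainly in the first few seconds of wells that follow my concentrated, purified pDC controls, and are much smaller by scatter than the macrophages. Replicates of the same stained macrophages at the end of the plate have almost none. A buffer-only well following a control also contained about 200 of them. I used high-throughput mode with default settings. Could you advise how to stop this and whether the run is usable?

This is almost certainly carryover from your pDC controls, as the buffer well shows. High-throughput defaults often rinse too little after concentrated samples.

Acquire the controls last or in separate tubes, and dilute them about tenfold. Increase the wash volume or number of rinses, use standard mode if necessary, and put two buffer wells after each control. If the second still contains pDCs, run a cleaning cycle and ask the facility to inspect the probe.

The run is probably usable for macrophage measurements. Exclude the small cells by scatter, trim the same opening seconds from every well, and confirm that the affected wells match your end-of-plate replicates. If rare CD303-positive cells are themselves your readout, use only the clean replicates or reacquire.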